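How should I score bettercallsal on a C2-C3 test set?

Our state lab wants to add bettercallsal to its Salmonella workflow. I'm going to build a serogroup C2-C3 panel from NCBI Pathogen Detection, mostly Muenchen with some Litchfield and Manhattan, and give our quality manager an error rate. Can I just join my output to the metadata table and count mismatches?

Best answer: The natural first move is to count mismatches and let SISTR's core genome MLST label settle them. Both steps mislead here. NCBI's stored SeqSero2 call fails to match a local SeqSero2 assembly run for around one Muenchen in twenty. Most become Valdosta, but that SISTR field still says Muenchen, so you would blame bettercallsal twice over.

Regenerate the comparison column by running SeqSero2 yourself. Expect about three-quarters of the Muenchen conflicts to disappear. Litchfield and Manhattan may or may not behave similarly, so rerun them too.

Use both reads and assemblies, and look into the antigen genes wherever they disagree. Pull out likely mixed samples, meaning those with several bettercallsal calls plus SISTR quality warnings. Before adopting a new name, see whether the genomes group with that serovar in antigen gene, core genome MLST and pangenome trees containing both candidates' references. Leave names backed only by genome similarity unresolved.

None of this demonstrates better accuracy against antisera, so give your manager the figure as agreement with locally run SeqSero2.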